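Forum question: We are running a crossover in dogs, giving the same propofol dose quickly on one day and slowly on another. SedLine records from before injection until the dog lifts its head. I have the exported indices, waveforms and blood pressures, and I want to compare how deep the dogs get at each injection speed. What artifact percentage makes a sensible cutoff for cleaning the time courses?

Best answer: People usually delete everything above a fixed cutoff, but that can erase the deepest minutes. In dogs, SedLine sometimes labels heavily suppressed EEG as artifact although nothing has moved.

Line up artifact, suppression ratio, muscle activity and waveform for each session, and view every flagged stretch. Keep nearly flat stretches with quiet muscles and acceptable impedance as probable suppression, and check the dose and blood pressure there. Strong muscle activity points to movement, and poor impedance to an electrode. Compare injection speeds with and without exclusions, reporting the time lost for each.

Read the unflagged minutes too. With propofol, average artifact at peak suppression can be far below the awake value, so a dog with a clean record may be very deep. Isoflurane can also leave it below awake, whereas sevoflurane can push it well above. The difference is unexplained and the evidence is thin, so verify the monitor's ratio against 100 × suppressed time / total time, measured on your own waveforms.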